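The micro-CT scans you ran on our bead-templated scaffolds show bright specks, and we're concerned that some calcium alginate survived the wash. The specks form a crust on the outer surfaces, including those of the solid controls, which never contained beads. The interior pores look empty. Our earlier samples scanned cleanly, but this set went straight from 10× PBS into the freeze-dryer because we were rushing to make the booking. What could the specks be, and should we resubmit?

The specks are almost certainly dried PBS salts. At 10×, PBS carries nearly 100 g of salt per litre, which stays behind on freeze-drying and absorbs X-rays much more strongly than the polymer. Calcium alginate can't explain a crust on controls that never contained beads, and it would sit mainly inside the pores.

I'd resubmit if you need porosity, wall thickness or publication images, because salt skews thresholding and freezing in strong buffer can alter the structure. For a rough check that the beads left pores, the current scans will do.

1. Use spare, never-dried scaffolds if you have them. Rewashing the dried ones will remove salt, but a second freeze-drying may change the pores.
2. Wash in plenty of deionized water, with four or five changes of about 30 minutes, until the rinse conductivity is close to that of fresh water. If they swell much more than your earlier samples, use the earlier rinse protocol instead.
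3. Freeze and dry them exactly as you did the clean batch.
4. Scan one solid control and one porous scaffold at the same settings before booking the full set.

The crust should be gone. If specks persist on both, calcium phosphate from calcium carried into the PBS is possible, and an EDTA wash followed by water should clear it.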